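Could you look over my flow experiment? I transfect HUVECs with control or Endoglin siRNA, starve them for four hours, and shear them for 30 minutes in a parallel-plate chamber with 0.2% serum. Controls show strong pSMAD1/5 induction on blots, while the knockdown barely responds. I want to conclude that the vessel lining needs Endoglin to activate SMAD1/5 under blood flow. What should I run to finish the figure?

Make unstarved cells in 20% serum your main experiment. Serum supplies BMP9 and BMP10, and a co-receptor that captures them can look essential when they are scarce.

Multiply the serum fraction by circulating BMP9, roughly 0.5–15 ng/mL. Your medium provides 1–30 pg/mL, below ALK1's half-maximal response near 50 pg/mL, whereas 20% provides 100–3,000 pg/mL.

1. Keep confluent cells, including static controls, in M199 with 20% fetal calf serum, growth supplement and heparin.
2. Apply 1 and 30 dyn/cm², ramping up gradually before long high-shear runs.
3. Lyse separate slides at 30 minutes and 24 hours.
4. Compare knockdown with control within each condition, keeping your present protocol as the ligand-limited comparison.

In rich medium, expect no detectable defect at 30 minutes and excess pSMAD1/5 in the knockdown at 24 hours. Claim a physiological requirement only if the deficit survives there.

This pattern rests on limited HUVEC work without confirmation in vessels. Because serum changes many things, add BMP9 back to 0.2% serum to check that ligand explains the difference.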